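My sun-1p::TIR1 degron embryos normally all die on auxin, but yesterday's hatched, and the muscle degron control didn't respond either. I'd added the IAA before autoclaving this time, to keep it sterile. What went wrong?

Autoclaving the IAA is almost certainly the problem. It can break down with prolonged heating, and two different degron strains failing together points to the plates.

Discard that batch, autoclave fresh NGM, and cool it to about 55°C before adding IAA. For 1 mM plates, use 2.5 ml per litre of a 400 mM stock in ethanol, and stir well before pouring. The ethanol stock doesn't need sterilizing, though you can pass it through a solvent-compatible 0.22 µm filter if you like. Keep the plates dark at 4°C and use them within about a month.

Test the new batch with your muscle control first, alongside an old working plate if you have one. A fluorescent target should fade within a few hours. If it still doesn't respond, check the dilution and make a new stock from fresh powder, especially if yours has darkened.

Restart the embryo experiment with fresh mothers and your usual exposure time, since auxin gets into already laid eggs poorly.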